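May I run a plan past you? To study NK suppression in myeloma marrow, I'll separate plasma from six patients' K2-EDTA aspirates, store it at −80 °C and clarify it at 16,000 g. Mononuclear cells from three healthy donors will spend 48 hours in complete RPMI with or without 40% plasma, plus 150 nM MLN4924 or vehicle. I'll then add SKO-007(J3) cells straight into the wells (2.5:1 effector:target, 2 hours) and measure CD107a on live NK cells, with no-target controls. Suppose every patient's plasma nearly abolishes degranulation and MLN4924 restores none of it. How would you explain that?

Surface CD107a requires target adhesion, calcium entry and granule fusion, so whatever accompanies the plasma into the assay matters.

K2-EDTA tubes give roughly 4–5 mM EDTA in the aspirate, and more in plasma because it stays outside cells. Freezing and centrifugation remove none. At 40% plasma, wells contain roughly 2–3 mM EDTA, against about 2 mM total calcium plus magnesium. Calcium is bound preferentially, so its free concentration collapses. Because targets are added without washing, chelation persists during stimulation, blocking granule fusion and impairing adhesion. The preceding 48 hours may also damage the cells.

Human plasma itself could dampen responses, for example through IgG, but NK cells degranulate in heparinized whole blood, so this is unlikely to explain near abolition.

The likeliest explanation is therefore EDTA carryover, which would affect every patient's sample and which MLN4924 cannot reverse. The result would establish neither myeloma-specific suppression nor drug failure. The experiment should be repeated with heparinized marrow plasma, alongside identically collected non-myeloma plasma, washing cells into fresh medium before adding targets. Medium with matched EDTA should reproduce the original suppression. Existing samples could be dialysed against calcium- and magnesium-containing medium, with heparin added to prevent clotting.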